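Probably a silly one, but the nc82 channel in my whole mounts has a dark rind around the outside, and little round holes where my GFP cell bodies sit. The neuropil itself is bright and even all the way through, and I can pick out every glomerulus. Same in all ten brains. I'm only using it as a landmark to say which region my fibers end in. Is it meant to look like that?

Yes, that's exactly how it should look. The nc82 antibody recognizes Bruchpilot, a protein at presynaptic active zones, so it lights up the synaptic neuropil. Fly neurons keep their cell bodies in an outer rind that has essentially no synapses, which is why that layer is dark and your GFP cell bodies sit in unstained holes. Large fiber tracts will look dark for the same reason.

Bright, even staining through the whole depth, with every glomerulus distinct, means your fixation and antibody penetration are good. A penetration problem would give you a bright outer neuropil and a dim center. There's nothing to change, and all ten brains are fine to use.

When you assign the endings, step through single optical sections with both channels on, because a maximum projection can make a fiber appear to lie in a region that it only passes over. Look for fine branches or bouton-like swellings inside the nc82 boundary, as a smooth fiber may just be passing through. Virtual Fly Brain is handy for matching your sections to the standard region names, and if a border is hard to call, registering the nc82 channel to the JRC2018 template lets you overlay the regions directly.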